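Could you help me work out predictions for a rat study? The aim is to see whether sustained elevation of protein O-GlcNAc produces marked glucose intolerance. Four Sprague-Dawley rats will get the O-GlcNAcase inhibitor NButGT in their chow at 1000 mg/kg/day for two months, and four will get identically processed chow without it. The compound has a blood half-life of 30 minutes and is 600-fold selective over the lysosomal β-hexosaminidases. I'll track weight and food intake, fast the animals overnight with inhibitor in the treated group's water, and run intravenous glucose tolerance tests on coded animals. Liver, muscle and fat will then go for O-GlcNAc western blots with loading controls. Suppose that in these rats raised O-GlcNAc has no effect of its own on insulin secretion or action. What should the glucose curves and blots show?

NButGT competitively inhibits O-GlcNAcase, the enzyme that removes O-GlcNAc from proteins. The transferase keeps adding the sugar, so modification rises for as long as enough inhibitor is present and drifts back once it clears.

That makes the 30-minute half-life worth considering, because a lapse in dosing could let O-GlcNAc normalise before testing. Here, though, rats take in a large dose over many meals, and the drinking water maintains dosing through the overnight fast, when they are most active. As a rough estimate, 1000 mg/kg/day is 4 mmol/kg/day, which with this clearance gives average concentrations of tens of micromolar, or around 100 micromolar with complete absorption. That is far above the submicromolar inhibition constant. Accumulated O-GlcNAc also takes hours to turn over, so it should outlast a short gap and the glucose test itself.

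At that exposure, 600-fold selectivity should leave most or at least a good part of lysosomal hexosaminidase activity intact. Ganglioside storage requires loss of the great majority of that activity, so this is unlikely to disturb glucose handling.

Under your assumption, the glucose curves should therefore overlap. Both groups should have similar fasting glucose, a peak within the first few minutes after injection, and a return towards baseline over roughly 30 to 60 minutes, with similar clearance rates and areas under the curve. Insulin responses, if measured, should match too, and I would expect similar weight and food intake.

The blots should clearly differ. Treated liver, muscle and fat should show stronger O-GlcNAc signal across many bands, with the size of the increase varying by tissue and the loading controls unchanged. Four rats per group cannot exclude a subtle metabolic effect, but raised O-GlcNAc alongside overlapping curves would be good evidence against the marked intolerance you set out to test.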